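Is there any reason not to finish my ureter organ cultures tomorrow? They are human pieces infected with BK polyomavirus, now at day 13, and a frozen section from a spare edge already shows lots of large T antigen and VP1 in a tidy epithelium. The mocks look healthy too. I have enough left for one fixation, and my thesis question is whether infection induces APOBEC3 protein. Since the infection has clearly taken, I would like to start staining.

Tomorrow's slides would probably tell you that the virus induces little or no APOBEC3, when the same tissue might stain clearly a week later. Viral antigen confirms infection, but the APOBEC3 response becomes visible only with cytopathic change, as the urothelium isolates infected cells and ejects them. Your tidy epithelium suggests that this has barely begun.

Leave both groups until roughly day 21. You should still have many infected cells. After fixing, search multiple levels for inclusions, disintegrating nuclei and VP1-positive cells coming off the top. Label APOBEC3 and a viral protein on the same sections, and tally three populations against mock: antigen-positive cells, the negative cells beside them and cells well away from any focus. The second group should hold most of the staining.

This schedule rests on sparse observations, so trust your sections over the calendar. Your thesis can report a persuasive negative only if advanced foci are there and your staining control works. If extrusion has not started, give the next donor longer, provided its mocks remain healthy.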